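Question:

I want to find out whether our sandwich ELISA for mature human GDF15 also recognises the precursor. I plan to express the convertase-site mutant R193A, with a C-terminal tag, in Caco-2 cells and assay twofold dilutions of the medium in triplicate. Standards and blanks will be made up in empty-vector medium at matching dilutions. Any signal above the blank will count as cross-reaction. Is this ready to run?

Best answer: Interference from the medium is the usual worry, but your matched standards and blanks cover that. I would look at your use of a small mutation to guarantee that something is absent. Changes like this often reduce a product without abolishing it, and a sensitive detector finds what is left. Gene edits that spoil the start of a coding sequence can still yield protein, probably from a later start, so faint staining that gets dismissed as background may be real.

Your leftover would be mature GDF15, exactly what the ELISA is built to detect. You would overestimate cross-reaction, and might reject a perfectly selective assay.

Although R193A blocks processing in SW480, it still gives mature-sized protein in Caco-2. That finding rests on immunoblots, and the suggested explanation, another convertase motif at residues 209–212, is untested. Check the entire sequence for pairs of arginines with two residues between them. Then express empty vector, wild type and mutant in both lines, and blot reduced medium for the tag. Lysates won't help, since even wild type is almost all precursor there. Use a source whose 12–15 kDa band is negligible, most likely SW480, and confirm that any trace is too small to explain your ELISA signal.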